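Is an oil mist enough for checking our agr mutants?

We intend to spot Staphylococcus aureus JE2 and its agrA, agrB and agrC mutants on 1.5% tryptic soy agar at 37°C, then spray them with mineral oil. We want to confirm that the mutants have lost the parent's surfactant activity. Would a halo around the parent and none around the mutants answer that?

Yes. Halo size can mislead when you rank different isolates, since an S. aureus strain can trail S. epidermidis on the plate while its colony extract spreads better on Parafilm M. Your strains, however, all share the JE2 background. There the halo depends on agr and follows expected phenol-soluble modulin output, so the parent forms one and these three mutants do not.

Grow three independent cultures of each strain, mist the spotted plates at 24 hours and photograph them straight away. Score the loss of activity from the halos alone.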